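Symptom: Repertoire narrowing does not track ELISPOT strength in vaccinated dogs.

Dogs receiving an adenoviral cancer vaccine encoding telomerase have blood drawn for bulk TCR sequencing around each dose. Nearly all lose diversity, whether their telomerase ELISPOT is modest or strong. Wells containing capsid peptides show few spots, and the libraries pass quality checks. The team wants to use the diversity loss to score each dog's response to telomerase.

Possible cause: The score may largely reflect the vector preparation. A vector without an insert can narrow the blood repertoire as much as a vaccine does, on the order of tenfold. Quiet capsid wells do not exclude this, since they miss untested proteins, production residues and cells making other cytokines. Support comes from limited mouse lentiviral work, so measure the effect in your own system.

Essential fix: Sequence dogs given empty vector, matching manufacture, dose, route and timing. Sample before and after each dose. If feasible, include buffer-only animals to reveal changes due to handling and time.

Then work through these checks.

1. Subsample all libraries to one depth and obtain D = exp(−Σ p ln p), where p is clonotype frequency.

2. Compare each dog's log10(D_after/D_before) across arms. Credit telomerase only with change beyond that in the empty-vector arm. Matching declines remain compatible with successful vaccination.

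3. Split clonotypes at 0.01%, 0.1% and 1%, and add up the frequencies in each class. Hyperexpanded clones, those above 1%, may discriminate better than diversity, provided the difference stands out from variation among dogs.

4. Search for V and J preferences and shared clonotypes recurring in vaccinees but absent from controls. Most sequences will be individual. Stability of clonotypes found in every baseline offers a crude bystander check.

5. Where suitable peptide–MHC multimers exist, sort and sequence specific cells to verify candidates. Otherwise, label them unconfirmed.

6. Add whole vector preparation as a restimulation condition, alongside the sequenced controls.

If controls are unavailable: Drop the score. Describe the narrowing as following vaccination, state that telomerase and vector responses are unresolved, and give the ELISPOT findings on their own.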